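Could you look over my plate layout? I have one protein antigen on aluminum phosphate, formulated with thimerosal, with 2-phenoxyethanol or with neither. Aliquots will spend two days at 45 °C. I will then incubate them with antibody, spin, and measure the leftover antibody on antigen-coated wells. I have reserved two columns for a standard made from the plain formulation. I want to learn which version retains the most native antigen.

Make room for three standards, one per formulation. Your spin leaves thimerosal in the liquid you transfer, and it can depress the upper plateau and change the slope without any heating, probably by harming the coating or antibody. A plain standard could credit that missing color to surviving antigen.

Keep part of each formulation at 4 °C, with exactly the same antigen, adjuvant, buffer and preservative. First overlay their freely fitted curves. I would expect little distortion from 2-phenoxyethanol at up to 1%, but share a standard only where the curves coincide.

Next, dilute each cold control alongside its heated partners. Fit a four-parameter logistic to the control, then carry its top, bottom and slope over to those partners alone, estimating just their midpoint concentration, EC50. Retention is 100 × control EC50/heated EC50. Inspect the residuals to see that the borrowed shape suits them.

Before ranking anything, require 80–120% recovery of known dilutions and a relative standard deviation within 20% for all three. The error from a shared standard has no established size, but calculating both ways will show yours.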